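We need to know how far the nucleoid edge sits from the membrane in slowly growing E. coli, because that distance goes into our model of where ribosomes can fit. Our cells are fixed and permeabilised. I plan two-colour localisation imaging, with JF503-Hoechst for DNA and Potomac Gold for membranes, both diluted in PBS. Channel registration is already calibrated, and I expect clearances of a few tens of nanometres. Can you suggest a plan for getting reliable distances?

The usual choice for transiently binding probes is plain PBS, and its flaw is that it sacrifices brightness. Fewer photons mean more blur at both boundaries, which makes a small clearance hard to measure.

Put both probes in a fresh solution of 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, correcting the pH to 8.0 after adding MEA. An oxygen scavenger is unnecessary. Both labels are brighter in this mixture, and the DNA channel should lose about a third of its localisation error. The Hoechst probe's binding times stay much the same, so thiol-induced blinking is not a reason to stay with PBS.

The support for this is limited to whole recipes in fixed E. coli, so keep every ingredient and test your own preparation. Record the same cells in both buffers under identical conditions, separated by three or more washes. Assess photons per frame, nearest-neighbour precision, event duration and the steadiness of the localisation rate. Only then merge consecutive localisations, register the channels and fit the boundaries, carrying each channel's uncertainty into your model.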